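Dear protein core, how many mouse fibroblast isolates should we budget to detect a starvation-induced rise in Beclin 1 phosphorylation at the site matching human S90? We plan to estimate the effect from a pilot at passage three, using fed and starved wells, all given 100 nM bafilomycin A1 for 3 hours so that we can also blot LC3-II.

Dear colleagues, your estimate would rest on a baseline that has itself been treated. A tool can alter cells while appearing to work normally. Fluorescent probes for the lipid PI3P, for example, tie it up and scatter the recycling compartment, although cargo still exits on time.

Likewise, good LC3-II accumulation won't show that upstream signalling is undisturbed. A raised fed value could shrink your apparent effect and inflate the budget.

In human cancer lines, this bafilomycin treatment induces S90 phosphorylation in fed cells, probably through oxidants, since N-acetylcysteine prevents it. In mouse fibroblasts that is only a suspicion. Add drug-free fed and starved wells, normalise to total Beclin 1, and compare the two fed conditions to check. Then calculate your sample size from the drug-free difference and its variability.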